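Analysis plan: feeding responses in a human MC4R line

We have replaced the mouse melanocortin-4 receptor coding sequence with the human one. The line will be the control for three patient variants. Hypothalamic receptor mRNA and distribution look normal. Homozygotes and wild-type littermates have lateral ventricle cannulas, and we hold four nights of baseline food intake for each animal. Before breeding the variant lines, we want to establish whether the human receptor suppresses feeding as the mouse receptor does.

The deciding comparison will use a dose near the lowest that works in wild-type littermates. A customary 1–2 nmol injection, even of the natural agonist, can drive a less sensitive receptor to the full response and make the line look normal.

1. We will use α-MSH, which mice make. They lack β-MSH, so a normal response to it would not validate the line.

2. We will compare both receptors' concentration-response curves in cells at matched expression, measuring G protein activation. If response = maximum × dose/(dose + ED50), a k-fold potency loss shows best at √k times the wild-type half-maximal dose, ED50.

3. We will pilot threefold dose steps in wild-type mice to find the smallest reliable dose, then pair it with five times as much α-MSH as a positive control. Starting conditions are vehicle, 40 pmol and 200 pmol, with the peptide given as 2 µL of 20 and 100 pmol/µL. Even 200 pmol can conceal a defect visible at 40 pmol. These amounts rest on thin evidence, so our pilot takes precedence.

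4. We will inject two hours before darkness, measure intake for five hours, and divide by each animal's baseline.

5. We will test the genotype-by-dose interaction. Significance in one genotype alone does not establish a difference.

6. A deficit confined to the low dose will indicate reduced sensitivity. Failure at both doses will prompt a melanotan II challenge and trafficking checks. If littermates do not respond to the low dose, we will raise it. If both genotypes respond maximally to both doses, we will go lower before declaring equivalence.

7. We will weigh animals weekly from weaning, since reduced sensitivity can cause obesity despite normal expression. Any tag on the receptor will be considered as a possible contributor to a deficit.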